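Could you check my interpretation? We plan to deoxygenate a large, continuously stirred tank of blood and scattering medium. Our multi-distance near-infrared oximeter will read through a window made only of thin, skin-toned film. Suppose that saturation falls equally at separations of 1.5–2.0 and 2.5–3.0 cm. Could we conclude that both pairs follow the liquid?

Settling red cells are the usual concern, but your stirring deals with that.

Both readings pass through one covering, and measurements with a common ingredient can repeat its error. In flies, different genetic drivers can produce the same misleading behaviour when all carry one interfering DNA fragment.

For that to happen here, the covering must bias both pairs. On a thigh, even a few millimetres of fat occupy part of both sampled volumes and probably shrink both falls, so agreement cannot replace checks against fat thickness and total hemoglobin.

Your only covering, however, is a thin absorber. It dims the light by nearly the same factor at each distance, leaving the slope used to calculate saturation almost unchanged. Everything behind it is uniform. Go ahead and attribute both falls to the liquid.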